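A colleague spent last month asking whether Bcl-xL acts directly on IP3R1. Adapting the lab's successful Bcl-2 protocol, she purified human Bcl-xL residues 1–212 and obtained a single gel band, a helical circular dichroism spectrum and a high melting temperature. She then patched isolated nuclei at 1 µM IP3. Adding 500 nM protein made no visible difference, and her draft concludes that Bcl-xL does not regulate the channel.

The conclusion is premature because her construct omits the membrane anchor. Purified Bcl-2 inhibits IP3R1 without one, but Bcl-xL, on limited evidence, needs its own. Neither helicity nor heat stability demonstrates activity. She should prepare residues 1–233 and verify the intact mass, since bacteria can clip the tail. Next, she should confirm that tens of nanomolar protein suppress liposome dye release driven by 100 nM Bax and 20 nM cBid. She can then patch both constructs at 0.1, 0.3 and 1 µM against vehicle. If only full-length protein inhibits, her assay requires the anchor.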